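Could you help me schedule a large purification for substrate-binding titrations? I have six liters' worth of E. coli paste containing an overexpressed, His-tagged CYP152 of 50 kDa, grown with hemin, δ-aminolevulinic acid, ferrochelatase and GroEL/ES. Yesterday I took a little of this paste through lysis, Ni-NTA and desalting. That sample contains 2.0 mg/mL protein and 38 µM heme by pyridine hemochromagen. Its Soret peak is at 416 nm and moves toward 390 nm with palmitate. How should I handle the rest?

Your two concentrations come from assays that count different things: one measures all the enzyme, and the other measures its cofactor. They diverge when expression outruns heme loading, which can leave a CYP152 about half filled even in a supplemented culture. That would call for a 16-hour lysate incubation with 0.02 mg hemin per mg total protein.

Your numbers agree, however. At 50 kDa, 2.0 mg/mL is 40 µM enzyme, so 38 µM heme means 95% occupancy. The palmitate response also supports properly seated heme. Simply scale up yesterday's procedure.

In the morning, disrupt the paste in pH 8.0 buffer containing 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole. Centrifuge, treat with 0.1% (v/v) polyethylenimine, and centrifuge once more. In the afternoon, run the nickel column with a 50 mM imidazole wash and a 250 mM elution. Finish by desalting into pH 7.5 buffer with the same phosphate and salt but no imidazole. Repeat both concentration measurements on the final pool, and begin your titrations.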